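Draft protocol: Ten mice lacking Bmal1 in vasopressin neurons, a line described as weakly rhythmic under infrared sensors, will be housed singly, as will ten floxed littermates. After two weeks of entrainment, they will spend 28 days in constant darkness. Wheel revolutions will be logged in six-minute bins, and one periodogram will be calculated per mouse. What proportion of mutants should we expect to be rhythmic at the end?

Comments: The only basis for a forecast here is a marginal rhythm measured with a different instrument. Such a rhythm can persist in one output while fading from another, so its description may not survive a change of assay.

It would be natural to carry the infrared result over, and even to expect cleaner records from wheels. That risks a large overestimate, which a single periodogram could appear to confirm on the strength of the early cycles.

In this line, wheels cannot be counted on to strengthen the rhythm. Provisionally expect split, long-period running, followed by loss of rhythm around days 10–20, with only a small minority still rhythmic. Nobody knows why, and findings elsewhere are mixed, so test that forecast as follows.

1. Keep all 28 days, and log motion alongside running.
2. Run separate chi-square periodograms on days 1–7 and 22–28 for every mouse.
3. Confirm that controls pass in those short windows, and that mutants still run enough to score.
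4. Locate any loss on the actograms, and report the fraction rhythmic for each window and readout.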